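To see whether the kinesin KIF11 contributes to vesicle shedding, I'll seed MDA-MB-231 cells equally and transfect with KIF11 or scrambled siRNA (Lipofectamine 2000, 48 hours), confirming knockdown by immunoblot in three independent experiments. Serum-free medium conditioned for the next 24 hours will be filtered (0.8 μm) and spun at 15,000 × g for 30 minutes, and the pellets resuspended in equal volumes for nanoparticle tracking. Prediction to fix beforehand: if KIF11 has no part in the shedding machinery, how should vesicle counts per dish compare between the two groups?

Your comparison depends on the two dishes holding similar cells during collection, and equal seeding won't ensure that with this target. KIF11 is Eg5, the motor that separates the spindle poles. Cells depleted of it arrest in mitosis with monopolar spindles, round up, and then commonly die or slip out without dividing. You are collecting from 48 to 72 hours after transfection, when those effects should be well developed.

The first consequence is fewer producing cells. With a doubling time of roughly 30 hours, controls could expand about threefold before collection, while a good knockdown allows perhaps one division. Rounded cells will also be lost when you change to serum-free medium. A rough two- to fourfold deficit in attached cells is plausible, which is as large as the shedding effect you might hope to find.

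The second consequence works in the opposite direction. Arrested and dying cells bleb and fragment. Your filter removes large apoptotic bodies, but smaller fragments will pass, pellet and register in nanoparticle tracking. Death could affect a substantial share of this culture, so these particles could offset or even exceed the deficit. Neither scrambled siRNA nor the immunoblot separates these effects from a role in shedding.

I would therefore not predict equal counts. Even if KIF11 has no part in shedding, my best expectation is fewer vesicles per knockdown dish, roughly following the loss of cells, although extensive death could reverse the direction. Record viable cell number, mitotic fraction and apoptosis at both ends of collection, bearing in mind that dividing by cell number won't remove the debris contribution. For a cleaner test, hold both groups outside mitosis, for example with a thymidine block begun before KIF11 is depleted, and compare output per viable cell at matched viability. PLK1 knockdown would also help show what mitotic arrest alone does to the counts.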